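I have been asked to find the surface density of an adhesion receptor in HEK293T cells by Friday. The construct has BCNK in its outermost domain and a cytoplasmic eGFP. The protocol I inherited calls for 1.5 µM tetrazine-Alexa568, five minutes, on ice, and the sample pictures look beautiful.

Before counting anything, I need to know what share of the receptors took up dye. Beautiful pictures cannot tell me, and neither can a solution rate constant. On cells the reaction spurts for a minute or two and then crawls, so perhaps four receptors in five are unstained.

Could I push it to completion? Waiting or warming would gain little, and going much above 1.6 µM risks sick cells. I will keep the protocol and count against eGFP.

That requires each fluorophore's brightness B, the count rate per particle, from correlation spectroscopy in solution at my imaging settings. The dye first gets 30 minutes with 500-fold excess BCNK to relieve quenching. Then I will image 30 cells in photon-counting mode below saturation, mask both channels identically, and take N = mean counts / (dwell time × B).

After dividing N(eGFP) by 0.8 for dark molecules, my efficiency is N(dye) / N(eGFP). My equatorial density is N(eGFP) / (πw₀z₀), using the lateral and axial focal radii.

Not every lab sees such low yields, so my own ratio has to settle it.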